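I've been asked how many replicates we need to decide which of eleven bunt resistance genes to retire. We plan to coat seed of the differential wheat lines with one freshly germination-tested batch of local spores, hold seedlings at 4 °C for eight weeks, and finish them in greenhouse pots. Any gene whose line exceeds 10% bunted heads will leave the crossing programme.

Dead inoculum is the obvious worry, but the germination test covers that.

What bothers me is that plants with an artificial upbringing will be speaking for a crop. Such rearing can change development and leave an organism open to things it normally resists. Cultured heartworm larvae, probably because they grow up frail, are paralysed by much less drug than larvae from an animal.

Our chilled, potted seedlings are the cultured larvae. They will tend to show too much bunt, probably owing to the prolonged cold, and we could retire genes that still work. More pots would only make the wrong answer more precise. Even the checks could look normal.

The 10% line doesn't carry over from field to greenhouse, so the replication belongs outdoors. I'll propose at least two randomized blocks of about 140 plants per plot, sown in autumn in soil at 5–10 °C and repeated for a second season. I'll distrust passes if the susceptible check is below 50%. We retire a gene only when it repeatedly exceeds 10% in those plots, and keep any that fail only indoors, flagged as possibly sensitive to environment.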